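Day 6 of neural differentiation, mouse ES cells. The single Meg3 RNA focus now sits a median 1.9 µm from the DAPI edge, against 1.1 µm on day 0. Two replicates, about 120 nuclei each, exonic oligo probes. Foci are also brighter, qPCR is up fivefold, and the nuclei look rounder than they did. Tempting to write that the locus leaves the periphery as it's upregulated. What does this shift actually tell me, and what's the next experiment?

So far it shows only that the Meg3 RNA focus is farther from the edge. Rounder nuclei could produce that without any specific relocation, and exonic probes detect accumulated RNA, whose centre may shift as the cloud grows. Meg3 RNA generally stays near its gene, but even a single compact focus needs checking against the locus in your cells.

1. Reanalyse your stacks in 3D, comparing each focus with random positions in its own nucleus. If the shift disappears, geometry is enough to explain it.
2. Then do Meg3 DNA FISH with intronic RNA FISH on days 0, 3 and 6, in three replicates, including a control locus whose expression stays constant. If the RNA consistently adjoins one allele, use it to identify that allele, and measure position from the DNA signal. Meg3 is maternally expressed, so the silent paternal allele is your internal control.

If only the active allele moves inward, you can write that repositioning accompanies upregulation, though not that either causes the other. If both move, suspect a broader reorganisation during differentiation.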